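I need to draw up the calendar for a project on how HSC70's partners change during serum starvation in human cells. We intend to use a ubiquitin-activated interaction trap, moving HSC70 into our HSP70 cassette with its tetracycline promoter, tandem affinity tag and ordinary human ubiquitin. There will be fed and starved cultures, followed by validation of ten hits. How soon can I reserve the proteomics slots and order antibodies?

Every date hangs on there being a hit list, and our confidence in that is inherited from a different bait. The shared component is something cells actively recognise and process. A component like that can be tolerated on one protein yet lead to the removal of its near twin, so the earlier success doesn't transfer.

For this pair the difference is known. HSP70 works with wild-type ubiquitin, whereas HSC70 returns practically no partners, probably because lysine 48 nucleates chains that commit the conjugates to the proteasome. I should expect an empty fed baseline, leaving no sound measure of what starvation changes. The instrument time would be wasted.

The calendar must therefore begin with cloning HSC70 onto K48R ubiquitin, together with a matched control lacking the two terminal glycines (ΔGG) and a ubiquitin-only control. Next comes a blot, which must show a ladder for the active fusion and none for ΔGG. At that point I can reserve about twelve active and twelve ΔGG runs per condition, or 48 per experiment, plus the ubiquitin-only samples. Antibody orders can wait until the K48R bait has recovered HOP, HIP and HSP90, and the candidates have recurred in an independent experiment.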